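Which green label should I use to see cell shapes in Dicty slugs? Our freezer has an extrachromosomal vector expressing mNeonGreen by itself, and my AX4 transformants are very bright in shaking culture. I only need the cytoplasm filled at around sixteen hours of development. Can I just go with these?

A quick pass based on shaking culture could approve a label that leaves most slug cells dark. Unfused mNeonGreen has a free C-terminus, and that form tends to fade as Dictyostelium develops. For a standalone fill, put Achilles in the same vector and image at 488 nm with a GFP filter. Save mNeonGreen for fusions where a partner follows it. Experience is mixed across labs, so compare both labels in culture and in undiluted slugs without changing settings. A handful of glowing cells does not count as success.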